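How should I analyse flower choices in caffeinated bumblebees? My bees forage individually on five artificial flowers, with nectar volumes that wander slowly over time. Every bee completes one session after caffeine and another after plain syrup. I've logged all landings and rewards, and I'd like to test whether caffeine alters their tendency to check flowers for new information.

Separate information seeking from lingering flower habits. Controlling only for the latest landing misses older habits, and changes in those can cancel an exploration effect.

Start each flower's trace H at zero every session. After each landing, multiply all traces by 1 − α and add α to the visited flower's. Fit a softmax over β(μ + φU + ρH), with Kalman nectar estimates μ. For U, count the different flowers visited since that one; the evidence favouring this over Kalman uncertainty is modest, so compare both.

Let caffeine shift β, exploration φ, habit weight ρ and logit α hierarchically.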